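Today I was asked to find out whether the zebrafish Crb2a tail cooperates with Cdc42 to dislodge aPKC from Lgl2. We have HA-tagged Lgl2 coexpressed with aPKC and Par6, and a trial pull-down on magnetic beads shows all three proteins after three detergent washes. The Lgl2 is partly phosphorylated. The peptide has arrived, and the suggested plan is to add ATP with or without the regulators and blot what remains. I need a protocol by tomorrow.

Partial phosphorylation suggests that this kinase has already worked and may have stalled holding ADP. Our lysis and wash buffers contain no nucleotide, so I could be starting with empty pockets. ATP would go straight in, skipping the slow exchange that Cdc42 and Crumbs may accelerate. I might then dismiss the peptide or waste weeks chasing a lost inhibitor. The plan needs an ADP loading step.

I will move the beads into 20 mM Tris pH 7.4 with 150 mM NaCl and 10 mM MgCl₂, then divide them. One tube gets 10 µM ADP and the other gets none. A pilot with increasing loading times will show when ATP-only release bottoms out. After that incubation, there must be no nucleotide-free washes.

Each tube will supply four reactions: buffer, 100 µM ATP, regulators, and ATP together with regulators. My regulator mix will give 1.4 µM constitutively active Cdc42, 100 µM GTPγS and 100 µM tail peptide. To judge cooperation, I also need Cdc42 and peptide separately. An AMP-PNP reaction will tell me whether nucleotide binding is sufficient. Since leftover ADP competes with ATP, I will keep their proportions identical across loaded comparisons.

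I will work at 16 °C and sample at 0, 1, 2.5, 5, 10 and 15 minutes. For each lane, I will take aPKC over Lgl2 and scale it to time zero. Fitting F(t) = P + (1 − P)exp(−kt) gives the release constant k and resistant fraction P. Without loading, 1 − P is my rough estimate of empty kinase.

If ADP suppresses release and the regulators recover it, I can say they promote ATP-dependent disassembly of the loaded complex. Blots cannot prove faster exchange, which needs a direct ADP measurement. Only if loading does nothing will I pursue partners, membranes or phosphatases.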